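Seeing leaves die with a supposedly signal-blind version of the enzyme ThsA, one might conclude that the normal enzyme kills without a signal. In fact, the sensor mutation itself activates it, possibly by releasing a built-in restraint. A substitution chosen for one purpose can have another consequence entirely.

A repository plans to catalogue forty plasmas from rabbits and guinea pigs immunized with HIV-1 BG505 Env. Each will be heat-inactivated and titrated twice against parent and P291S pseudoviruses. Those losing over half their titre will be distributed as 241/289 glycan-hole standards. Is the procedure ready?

The labels assume that a substitution does only its assigned job, although nearby functions share structure. Like the sensor mutation, P291S does more, but here the extra effect is a loss: it also blocks C3/V4 antibodies. Some standards could therefore carry the wrong specificity.

The procedure needs separate 241, 289 and 465 knock-ins, plus mutants at 339, 363, 392, 357–360 and 396. Reserve "hole" for 241-sensitive samples that largely tolerate C3/V4 changes, after footprinting excludes fusion-peptide antibodies. Label losses at 357–360 or 396 "C3-region". Refine this to C3/V4 when glycans 339/392 are required and 241 is tolerated, or provisionally to C3/465 when T465N escapes and both hole knock-ins are largely tolerated. Catalogue samples affected only by P291S as unresolved.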